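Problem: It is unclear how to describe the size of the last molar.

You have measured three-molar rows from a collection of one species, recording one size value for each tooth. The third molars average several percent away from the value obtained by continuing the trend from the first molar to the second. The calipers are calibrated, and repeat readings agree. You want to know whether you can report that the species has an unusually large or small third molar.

Possible cause: The departure from the inhibitory cascade may be real yet specific to your measure. Area ratios combine length ratios with width ratios, so switching between length and area can change even the sign. Neither is the accepted better choice. This behavior is known from one species only, and you must check whether yours shares it.

Remedy:

1. Obtain both measures for the same specimens. Replicate maximum mesiodistal length and buccolingual width, then multiply to estimate area. For irregular crowns, include outline area as well as length. Its ability to cure disagreement is untested.

2. Look for sex and locality differences before pooling. A coefficient of variation beyond about 15% in a ratio hints at mixing, unless third molars are sometimes absent.

3. Work out D = (M3 − 2M2 + M1)/M1 for every individual, separately by length and by area. Put a 95% bootstrap or Bayesian interval on each mean. Negative values indicate a shortfall.

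4. In both datasets, compare the reduced major axis line of M3/M1 on M2/M1 with slope 2 and intercept −1.

5. Since closeness to that line does not prove variation along it, test these equalities in both datasets, with allowance for measurement error:
   - Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
   - Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
   - Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

   Use at least 40–50 complete rows. Rows assembled from isolated teeth usually overstate variance, although limited evidence suggests four or five teeth per position can approximate mean ratios.

6. Let the two intervals for D decide your wording. If both sit on one side of zero, report that shared direction. If they oppose each other, or either includes zero, state each finding with its measure. Do not discard either as faulty. Examine width ratios for changes in crown shape before attributing anything to development.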